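A gel reports mobility, and different molecules can have the same mobility. Histone H1 that has lost a short tail to the protease SPRTN can merge with the uncut band. Since it still binds most antibodies, a western blot may miss the reaction altogether.

Likewise, a reverse transcriptase that hops to a chosen second template makes products as long as some made by hopping to another copy of the first. Without sequencing, the chosen reaction gets credit for both.

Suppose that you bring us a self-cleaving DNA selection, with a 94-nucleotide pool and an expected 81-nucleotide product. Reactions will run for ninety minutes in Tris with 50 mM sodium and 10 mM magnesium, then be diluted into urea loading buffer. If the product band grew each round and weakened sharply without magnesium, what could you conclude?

Both observations concern one position, whose occupants may be mixed. As with H1, cut and uncut molecules could coincide, although the error would follow the transcriptase case and exaggerate activity. You could conclude only that magnesium helps something run there.

Cations carried into the loading buffer let uncleaved guanine-rich strands fold, stay folded in the gel and imitate product. Such strands also enrich over rounds.

Before reporting catalysis, elute the band, heat it without salt and rerun it immediately with markers. Intact strands return to 94 nucleotides. For every round, we advise 20 mM EDTA, ethanol precipitation, a 70% ethanol wash, and urea–EDTA buffer without added salt. Heat at 90 °C for five minutes and load without letting the samples cool.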